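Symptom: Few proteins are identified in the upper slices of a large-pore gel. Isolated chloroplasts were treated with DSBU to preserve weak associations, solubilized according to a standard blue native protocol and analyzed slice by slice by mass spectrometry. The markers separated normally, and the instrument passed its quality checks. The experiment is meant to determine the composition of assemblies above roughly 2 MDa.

Likely cause: The assemblies never reached the gel. Digitonin extracts less as the DSBU concentration rises, even at 5% detergent, possibly because the crowded thylakoids become locked together. Dodecyl maltoside yields mostly species below 2 MDa, and Triton X-100 helps only partly.

Remedy: The decisive change is extraction with 1% SDS. Covalent links can hold assemblies together while this stronger detergent frees them.

1. Bring fresh chloroplasts to 0.3 µg chlorophyll per µL. Reserve a portion as a control without cross-linker.
2. React the rest with 1 mM DSBU, at 10% final DMSO, for two hours at room temperature.
3. To each sample, add one volume of 2% (w/v) SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA.
4. Leave for 20 minutes at room temperature, then centrifuge for two minutes at 20,000 × g.
5. Apply supernatant equivalent to 20 µg chlorophyll to a large-pore gradient gel. Omit Coomassie, as SDS provides the charge.
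6. Use 0.1% SDS in place of Coomassie in the cathode buffer. Ramp from 0 to 100 V over 45 minutes, then to 460 V over 18 hours.

Verification: Judge recovery by summed iBAQ intensity and cross-link counts per slice in the target range, because a faint SDS lane can still give good MS signal. Use the control to confirm that high-mass signal requires DSBU. If necessary, titrate DSBU from 0.5 to 5 mM at constant SDS, expecting defined bands around 1–2 mM. Check that known subunits cluster, and seek interprotein links for new partners without treating their absence as disproof.

Limits: Masses are apparent, and better recovery does not demonstrate native structure or activity. Support is limited and comes from Arabidopsis, so compare detergents yourself for other material. Digitonin remains appropriate if you cross-link after solubilization or not at all.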